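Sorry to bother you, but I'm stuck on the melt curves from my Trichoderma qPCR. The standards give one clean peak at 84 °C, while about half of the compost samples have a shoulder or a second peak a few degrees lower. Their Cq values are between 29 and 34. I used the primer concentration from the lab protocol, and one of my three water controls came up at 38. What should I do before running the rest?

The lower peak is most likely primer dimer, which thrives when target is scarce and would explain the water at 38. Hold those Cq values, since the dye counts both products.

1. Run a standard, affected samples and that water on a 2.5% gel. A band below roughly 80 bp suggests dimer. Sequence anything larger, as it could be off-target product or another Trichoderma.
2. Check the water's melt. A peak at 84 °C suggests contamination, so use fresh reagents.
3. Try 100, 200 and 300 nM primers across a 4 °C upward annealing gradient, keeping conditions with one peak and 90 to 110% efficiency.
4. Spike neat and 1:10 extracts with standard, because compost often inhibits PCR.

If extra products persist, switch to a probe assay or new primers.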